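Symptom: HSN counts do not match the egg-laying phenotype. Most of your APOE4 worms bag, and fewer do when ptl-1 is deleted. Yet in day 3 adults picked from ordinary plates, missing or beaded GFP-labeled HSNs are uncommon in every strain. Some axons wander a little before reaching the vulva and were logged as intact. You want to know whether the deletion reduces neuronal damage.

Likely cause: The wandering axons are the signal. They look like guidance mistakes, but in APOE4 animals they become more common during adulthood. Classical degeneration can appear by day 3, though not dependably.

Fix: Repeat with control, deletion-only, APOE4 and combined strains, all on FUdR from mid-to-late L4. Otherwise larvae may distort the neuron, and picking unbagged survivors removes the sickest animals. Image 80–100 of each on day 3.

Examine the roughly 11 µm between soma and vulval muscles. Pass axons running straight ventrally, or anteriorly with one ventral turn. Fail those with an additional 90° turn, an atypical diagonal or an anterior hook. Divide failures by axons scored and apply a chi-squared test.

Keep a separate blind count of blebbing, beading and absence, seeking missing somas with Nomarski optics because GFP may merely be dim. Do not substitute soma size, which the deletion itself alters.

Verification: Evidence is limited to one laboratory, so confirm that each score follows bagging in unsterilized siblings. Check L4 and day 1 animals before reporting age-related dysmorphia.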